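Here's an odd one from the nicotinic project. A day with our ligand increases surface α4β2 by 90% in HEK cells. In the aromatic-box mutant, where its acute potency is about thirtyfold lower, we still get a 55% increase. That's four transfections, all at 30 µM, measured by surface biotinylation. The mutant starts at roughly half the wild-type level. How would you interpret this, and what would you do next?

My best bet is that 30 µM still occupies the mutant site, so the result is compatible with ordinary pharmacological chaperoning. For illustration, a half-maximal concentration of 0.3 µM shifted thirtyfold becomes 9 µM, which still gives about three quarters of the maximum at your dose. Acute potency also reflects gating, and a day's exposure favors high-affinity desensitized states, so the relevant shift may not be thirtyfold.

The next possibility is that the mutation changes how much receptor can be rescued. With untreated wild type set to 100, you're comparing 100 rising to 190 with 50 rising to about 78. A poorly assembling mutant could have either more or less room to improve, and with four biotinylations, 55% and 90% may not be distinguishable anyway. The third possibility is a second site or a general effect on protein handling at this fairly high concentration.

I'd run 24-hour concentration-response curves on both constructs side by side, with vehicle and about seven concentrations from 10 nM to 100 µM, checking viability at the top. Normalize each to its own vehicle and fit EC50 and maximum separately. Include nicotine as a reference, and blot for total subunit, transferrin receptor and a cytosolic protein. If that's too many blots, start with 0.3, 3 and 30 µM, or use a surface ELISA if you have an extracellular tag or suitable antibody.

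A clear rightward shift in the mutant supports action at the orthosteric site, even if the curves converge at the top. The same EC50 with a smaller maximum suggests that the mutation limits rescue and the ligand acts elsewhere. A shifted curve with an extra rise at high concentrations in both suggests two mechanisms.

If it stays ambiguous, test a close inactive analogue and an unrelated receptor, then a more disruptive box mutant that still reaches the surface. I wouldn't lean on antagonist competition, because antagonists such as DHβE can upregulate α4β2 themselves.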